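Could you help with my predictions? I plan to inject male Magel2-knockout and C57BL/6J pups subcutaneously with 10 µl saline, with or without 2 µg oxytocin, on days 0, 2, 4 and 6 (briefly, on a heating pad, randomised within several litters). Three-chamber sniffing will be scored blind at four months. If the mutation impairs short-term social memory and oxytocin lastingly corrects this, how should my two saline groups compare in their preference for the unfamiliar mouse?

Your saline-treated wild-type males should clearly prefer the unfamiliar mouse, while the saline-treated knockouts should show little or no preference, dividing their sniffing roughly equally between the new mouse and the one they have just met.

The preference depends on remembering the first animal. A wild-type mouse recognises it, loses some interest and turns to the newcomer. To a knockout with impaired short-term social memory, both are more or less new. If the deficit is specific to memory, both groups should still prefer a mouse to an empty cup in the earlier sociability phase.

You might wonder whether handling and injecting pups could itself create or hide a deficit. To do so, it would have to abolish normal recognition in the wild types or repair it in the knockouts. Four brief, warmed separations are mild compared with the hours of daily separation used to model early-life stress, so neither is likely. Both genotypes also receive identical handling, and saline supplies no oxytocin, so I would expect the genotype difference to be there at four months.

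Express each animal's result as time sniffing the unfamiliar mouse divided by time sniffing both, and compare the groups directly, accounting for litter. Expect saline wild types to sit above 0.5 and saline knockouts near it. A lasting rescue would then appear as oxytocin-treated knockouts moving up towards the wild-type value.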